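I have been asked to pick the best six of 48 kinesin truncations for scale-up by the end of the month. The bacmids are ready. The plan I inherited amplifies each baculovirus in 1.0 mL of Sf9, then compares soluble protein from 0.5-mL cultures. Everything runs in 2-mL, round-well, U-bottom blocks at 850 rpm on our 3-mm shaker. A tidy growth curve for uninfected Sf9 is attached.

My shortlist will only mean something if every construct gets a decent virus stock, and that growth curve cannot promise one. Infected Sf9 swell. Sinking speed goes with diameter squared, so a cell a quarter wider falls about 1.6 times as fast. At 850 rpm I should expect sediment and erratic amplification, and I could discard a good truncation because its stock was weak.

I will change every stage to 1,200 rpm, starting with transfection. Raising only the expression speed would leave the stocks in doubt.

That figure comes from a single lab, so I want a pilot first at both volumes. Once the infected cells look enlarged, I will stop the shaker, inspect the bottoms at once, and sample the upper liquid before and after resuspending. A higher second count means they were settling. I will also check viability and that the breathable seal is dry.

Then I can run the screen, with a few constructs duplicated in flasks to check titer and yield, and choose my six.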